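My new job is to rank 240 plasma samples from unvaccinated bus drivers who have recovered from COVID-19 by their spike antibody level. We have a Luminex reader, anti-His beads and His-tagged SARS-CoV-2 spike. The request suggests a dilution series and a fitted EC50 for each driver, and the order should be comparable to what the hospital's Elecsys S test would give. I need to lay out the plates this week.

I should expect EC50 to agree weakly or not at all with Elecsys here. That is probably because these curves level off at vastly different heights, which a midpoint throws away. Signal at one dilution agrees well, so I can skip the series. A dilution of 1/100 is workable, and I'll put antigen-free beads in every well and titrate a positive pool on each plate. Anyone who wants curves will get the area under them. I'll rank the drivers by log(spike-bead signal / empty-bead signal) at 1/100.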